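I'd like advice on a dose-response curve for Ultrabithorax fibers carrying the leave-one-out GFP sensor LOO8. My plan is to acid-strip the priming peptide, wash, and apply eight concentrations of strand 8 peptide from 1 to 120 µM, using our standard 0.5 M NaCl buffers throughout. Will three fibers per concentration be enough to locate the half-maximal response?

Each point combines leftover glow with fluorescence from sensors that rebind peptide. After stripping and washing at 0.5 M NaCl, the second contribution is insignificant, so expect a flat curve however many fibers you use. Put 1.0–1.25 M NaCl in both the acid and the washes, stopping short of 1.5 M, where background masks the response. Then bind overnight at 25°C in phosphate with 0.5 M NaCl. Sensitivity below 120 µM is an open question. First confirm that 120 µM beats a no-peptide control, then titrate downward on separate fibers.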